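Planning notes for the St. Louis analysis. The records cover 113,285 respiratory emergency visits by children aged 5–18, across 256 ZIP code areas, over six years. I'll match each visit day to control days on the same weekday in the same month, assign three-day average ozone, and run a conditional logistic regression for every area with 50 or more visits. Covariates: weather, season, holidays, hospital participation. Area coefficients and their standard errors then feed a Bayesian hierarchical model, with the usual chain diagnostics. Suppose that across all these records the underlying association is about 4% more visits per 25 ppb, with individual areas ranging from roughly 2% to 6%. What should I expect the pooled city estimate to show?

Your information comes from comparing ozone on each visit day with three or four matched days. That removes stable differences between children and neighborhoods, and fixing the strata by calendar month avoids the bias that some other control-day schemes introduce. What remains to check is whether splitting the records by area and recombining them distorts the answer.

The smallest areas are the first consideration. A regression with 50 visits and several covariates will be noisy, and its coefficient can be biased somewhat away from zero. However, you average about 440 visits per area, and the hierarchical model gives imprecise estimates little weight. Even a 10% inflation of every coefficient would only turn 4% into about 4.4%. The cutoff does little harm either, since each excluded area holds at most 49 visits and the true effects all lie between about 2% and 6%.

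Precision is the other consideration. If ozone varies by roughly 5 to 8 ppb within matched sets after weather adjustment, about 110,000 visits give a standard error of roughly 0.01 to 0.02 for the log odds ratio per 25 ppb. Your underlying coefficient is 0.039, so it is likely to be detected, though not with a wide margin. An average area will have a standard error around 0.2, which dwarfs the true differences between areas. The raw estimates will therefore scatter widely on both sides of the null and shrink strongly toward the city mean.

You should expect a pooled odds ratio near 1.04 per 25 ppb, or about 4% more visits, give or take a percentage point or two of sampling error. A rough 95% interval would be 1.01 to 1.07, and it could reach 1 if the estimate falls a little low. The plan should recover the citywide association, although it will say little about which areas sit at 2% and which at 6%.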